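A flawless sequencing trace can misrepresent a Mycoplasma bovirhinis isolate. Primers based on this cattle bacterium's reference strain amplify one version of a drug-target gene, while a mutation associated with poor susceptibility often sits in another version that they cannot amplify.

Genome annotation has a comparable gap. Routine repeat searches are built for dispersed elements and short motifs, so long tandem arrays can go uncounted until a separate search is run. Neither method warns that part of its target lies beyond its reach.

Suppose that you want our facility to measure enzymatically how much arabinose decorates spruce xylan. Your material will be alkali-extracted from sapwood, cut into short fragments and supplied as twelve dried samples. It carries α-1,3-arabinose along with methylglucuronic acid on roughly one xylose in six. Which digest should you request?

We first ask whether the target occurs in several local settings, since a method proven in one may score the others as empty. GH62, the customary enzyme for this linkage, is our counterpart to the reference primers or routine search. Any arabinose beside an acidic branch could be the missed gene or array, making your xylan seem poorer in arabinose than it is.

On short grass fragments, arabinose can withstand lengthy digestion with abundant GH62 when an adjoining xylose carries methylglucuronic acid or another arabinose. GH51 still takes it off. Experience elsewhere is mixed, and for spruce this is only a suspicion.

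Please request separate GH62 and GH51 digests, an undigested aliquot, and controls with known isolated and adjacent branches. Greater release by GH51 would suggest crowding, which tandem mass spectrometry or NMR should confirm. Unlike the two gene versions, the enzymes' targets overlap, so report the yields separately and never add them.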